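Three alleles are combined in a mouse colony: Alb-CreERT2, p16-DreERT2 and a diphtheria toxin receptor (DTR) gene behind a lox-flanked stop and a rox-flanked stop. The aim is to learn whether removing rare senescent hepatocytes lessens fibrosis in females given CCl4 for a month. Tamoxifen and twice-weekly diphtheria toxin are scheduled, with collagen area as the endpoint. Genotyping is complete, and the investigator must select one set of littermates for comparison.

Select Alb-CreERT2;DTR littermates without p16-DreERT2, and give them the same tamoxifen, toxin and CCl4 as the experimental mice.

**Why keep the albumin driver?**

It strips one stop from nearly every hepatocyte. Unintended deaths scale as population size × fraction recombined × probability of lethal leak, so even rare read-through of the other stop could add fibrosis over a month. The driver's breadth matters, whichever recombinase it makes.

**What would a p16-DreERT2;DTR control miss?**

Most of its hepatocytes keep both stops and avoid that injury. Against it, ablation could seem less beneficial than it is, or even harmful. It does match the p16 knock-in and Dre activity, so report that the recommended control does not.

**How can this sparsely documented risk be tested?**

Give Alb-CreERT2;DTR mice tamoxifen without CCl4, followed by the full course of toxin or vehicle. Compare ALT, cell death and collagen, especially in zones 1 and 2, which CCl4 largely spares. Adopt the shortest effective course, revalidate beyond four weeks, and switch systems if background rivals the expected benefit.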